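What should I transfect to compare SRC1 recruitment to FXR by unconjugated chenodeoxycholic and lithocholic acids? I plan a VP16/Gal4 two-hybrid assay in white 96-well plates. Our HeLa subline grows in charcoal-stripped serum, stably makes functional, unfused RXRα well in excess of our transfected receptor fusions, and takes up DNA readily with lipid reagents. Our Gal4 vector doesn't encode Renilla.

You needn't worry about a bile acid transporter, because both ligands are unconjugated.

The subtler question with any two-protein assay is whether it leaves behind a companion needed for good binding. FXR normally works with RXR, and in ordinary HeLa cells these two acids can falsely appear unable to recruit SRC1 unless RXR is cotransfected, even with Gal4 providing DNA binding. The overexpressed receptor probably outstrips its partner.

That problem requires a lack of RXR, and your subline already has a surplus, so the standard recipe is appropriate. Give each well 50 ng UAS–firefly, 5 ng VP16–FXR, 5 ng Gal4–SRC1 and 1 ng Renilla, with no RXR plasmid. Add ligand or vehicle after 24 hours and read a day later. Report firefly/Renilla with each acid divided by the same ratio with vehicle.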